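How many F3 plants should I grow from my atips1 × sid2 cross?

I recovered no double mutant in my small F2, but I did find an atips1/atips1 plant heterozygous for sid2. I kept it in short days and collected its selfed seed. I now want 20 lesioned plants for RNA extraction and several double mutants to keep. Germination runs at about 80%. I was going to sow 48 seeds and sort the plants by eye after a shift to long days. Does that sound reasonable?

Sow about 150 seeds, and identify the doubles by PCR. Your plan would work if sid2 suppressed lesions only when homozygous. It is recessive for many purposes, but in atips1 one defective copy is enough. That moves half of your family into the clean class, so 48 seeds would yield only about ten lesioned plants.

First, check the heterozygote under inducing conditions, since a parent kept in short days tells you little. Genotype a few seedlings and shift the heterozygotes to long days. If they stay clean while atips1 controls develop lesions, suspect dominant suppression. This check matters because the evidence covers just one allele combination, and stronger induction could change the outcome. Salicylic acid falling below a threshold is a plausible but unproven explanation.

Second, work out the lesioned fraction from p = a/4 + b/2 + c/4, where a, b and c are the lesion frequencies with zero, one and two sid2 alleles. You should expect a = 1 and b = c = 0, giving 0.25. Use that value too if you must sow before the check is finished.

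Third, add a margin for chance. Eighty plants give 20 on average, so you would fall short almost half the time. For about 97.5% confidence, pick N such that Np − 2√(Np(1−p)) is at least 20. About 120 plants will do, and 120/0.8 is 150 seeds.

Fourth, grow the family beside atips1 single mutants with identical light, day length and age at transfer, because plants induced later form fewer lesions. Run a chi-square test against both 3:1 and 1:3. If the controls respond reliably, don't dismiss the clean majority as escapes.

Finally, genotype plants from both groups. Lesioned ones should have two working SID2 copies. Only a third of the clean ones will be your doubles, and the others will produce some lesioned offspring next generation.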